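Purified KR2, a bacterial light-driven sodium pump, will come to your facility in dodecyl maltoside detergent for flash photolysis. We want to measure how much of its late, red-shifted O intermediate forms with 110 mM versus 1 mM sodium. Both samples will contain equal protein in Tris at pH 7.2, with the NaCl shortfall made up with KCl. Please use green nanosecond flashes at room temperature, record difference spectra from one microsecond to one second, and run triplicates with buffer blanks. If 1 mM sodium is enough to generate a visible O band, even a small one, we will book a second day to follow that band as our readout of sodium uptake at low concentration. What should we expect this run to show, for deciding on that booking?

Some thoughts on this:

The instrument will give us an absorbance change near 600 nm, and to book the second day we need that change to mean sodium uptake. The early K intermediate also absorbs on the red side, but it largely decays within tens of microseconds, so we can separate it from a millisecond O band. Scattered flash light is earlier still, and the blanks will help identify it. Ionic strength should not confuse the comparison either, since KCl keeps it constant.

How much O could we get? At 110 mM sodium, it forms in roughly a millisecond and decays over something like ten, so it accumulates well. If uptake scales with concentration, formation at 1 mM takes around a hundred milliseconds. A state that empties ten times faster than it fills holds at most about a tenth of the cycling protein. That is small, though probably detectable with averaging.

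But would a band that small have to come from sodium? Our low-sodium sample differs in two ways, since we remove 109 mM sodium and add 109 mM potassium. If the pump accepted potassium at just one percent of its rate constant for sodium, the two would enter about equally often. We have no sample that separates them.

No argument from the buffer recipe can establish whether that happens. It took experiments on KR2 to find that potassium can be weakly pumped and tends to yield a little O at this concentration, whereas 1 mM sodium by itself yields barely any at neutral pH. My rough ceiling may therefore be generous. The evidence is limited and mixed across laboratories, so we should see how this batch behaves.

We can confidently expect a large band at 110 mM, and less confidently a faint one at 1 mM that may owe more to potassium. Let us also run 1 mM sodium with bulky N-methyl-D-glucamine in place of potassium, matching pH and ionic strength, and make the booking only if the band remains measurable in that buffer.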